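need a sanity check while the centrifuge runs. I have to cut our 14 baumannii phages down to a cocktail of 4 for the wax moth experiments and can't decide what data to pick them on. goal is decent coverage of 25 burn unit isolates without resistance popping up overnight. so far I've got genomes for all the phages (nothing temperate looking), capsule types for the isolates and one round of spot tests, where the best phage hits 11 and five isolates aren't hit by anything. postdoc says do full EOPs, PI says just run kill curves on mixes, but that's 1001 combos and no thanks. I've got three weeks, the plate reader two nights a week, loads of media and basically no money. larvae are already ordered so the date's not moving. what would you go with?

I'd do EOPs on just the spot-positive pairs, use cross-resistance to choose among the best phages, and run kill curves on about five mixes. Coverage alone could give you four phages that all fail against one capsule-loss mutant.

- In week one, spot tenfold dilutions for each hit alongside the propagation host. Count plaques at an EOP of 0.1 or better as solid coverage, and treat clearing without plaques as unresolved. Shortlist six or seven phages, using capsule types and tail fibre or depolymerase genes to drop redundant ones. Choose your one or two larval challenge strains now.
- Baumannii phages sometimes replicate in broth without plaquing, so that week also test the shortlist on the five missed isolates, plus any clearing-only pairs that could change your pick. Grow each pair with 10^4 PFU/ml for three days, transferring 1:100 daily, then titre on a host where that phage plaques. Counts well above phage-only and bacteria-only controls show replication, which kill curves can miss. Count it as coverage only if growth is also suppressed.
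- Early in week two, plate the challenge strains with an excess of each shortlisted phage that infects them. Restreak three to five survivors twice, confirm resistance, and spot all 14 phages on them. A phage that kills another's escape mutants is the partner you want, even if it misses the parent, since capsule loss can expose other receptors.
- Use that week's reader nights for single phages and candidate mixes on the challenge strains, plus any broth-only pairs. Start near 10^6 CFU/ml at MOIs of 0.1 and 10, in triplicate with no-phage controls, and rank by time to regrowth over as close to 24 hours as you can get. Check for clumping, which makes later ODs unreliable.
- In week three, test the best two mixes and an untreated control on all 25 isolates. That's 75 wells plus blanks, so you can repeat it on the second night.

My default would be three phages for complementary coverage and one for escape mutants. If nothing kills the mutants, take the mix that delays regrowth longest. Capsule mutants are often less virulent, so regrowth in broth needn't mean failure in larvae.

Report any isolates still uncovered as a gap, since hunting new phages would eat your three weeks. Start growing and buffer-exchanging high-titre stocks as soon as you have the shortlist, and reserve larvae for a bacterial dose pilot and buffer-only and phage-only controls.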